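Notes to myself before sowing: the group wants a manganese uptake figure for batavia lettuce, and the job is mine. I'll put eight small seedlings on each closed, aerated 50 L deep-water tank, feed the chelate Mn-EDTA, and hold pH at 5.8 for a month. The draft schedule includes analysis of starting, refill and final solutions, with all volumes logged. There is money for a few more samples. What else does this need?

It needs plant samples. With lettuce grown this way, about half the manganese fed is absent from both the harvest and the leftover solution. Subtracting what remains from what I supplied would give roughly twice what the plants contain. Alone, that figure is only an upper bound, and I can't just halve it, since systems range from no shortfall to more than half.

I'll dry three whole plants per tank at 80 °C until their mass stops changing. Young leaves, mature leaves, stems and roots will be weighed and analyzed separately, alongside a reference material. Uptake is dry mass times concentration, summed over those parts and scaled to eight plants. I'll follow potassium too, and revisit volumes and drying if both elements disagree with depletion by more than about 10%.

My labmate asks, "Will all that definitely get you the answer?"

It will measure the manganese in the plants, wherever the rest goes. It won't locate the rest, and precipitation is only a suspicion. I'll report the tissue total and call the difference unaccounted for.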